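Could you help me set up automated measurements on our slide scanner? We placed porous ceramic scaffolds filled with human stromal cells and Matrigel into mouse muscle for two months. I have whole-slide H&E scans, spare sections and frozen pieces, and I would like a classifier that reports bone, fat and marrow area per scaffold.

Most classifiers are trained to label white circles as fat and dense nuclei as marrow, which here risks counting leftover gel and inflammation. Verify your training labels first. Stain neighboring sections for perilipin and frozen pieces with Oil Red O, each beside identically handled adipose tissue. Label fat only where perilipin rims and lipid staining agree, and give spaces negative for both a separate non-adipocytic class. Reserve a marrow-like label for regions with mixed blood precursors, megakaryocytes and sinusoids. If the classifier cannot separate the holes, measure fat on perilipin scans.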